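When two paths lead to one result, you can close either and see surprisingly little change. Make a silencing RNA in a plant's veins, and the surrounding tissue bleaches as it spreads. Mutants that pass it poorly between cells still bleach, probably because it also moves through sap and a less affected set of channels.

Or treat malaria parasites with fosmidomycin, which stops them making essential isoprenoids. With plasma in the dish, they borrow a substitute lipid, and their growth understates how much the drug has blocked.

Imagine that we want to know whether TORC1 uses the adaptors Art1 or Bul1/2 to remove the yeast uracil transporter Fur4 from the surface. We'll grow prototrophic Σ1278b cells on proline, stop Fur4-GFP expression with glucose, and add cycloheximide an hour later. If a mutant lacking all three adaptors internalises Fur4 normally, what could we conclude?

Like bleaching or growth, a transporter's final position doesn't reveal the path taken, so an open one could hide the one we closed. Our deletions correspond to the drug, and proline may correspond to plasma. I say that because cycloheximide internalises another transporter, Can1, without these adaptors on proline, yet needs Bul1/2 on ammonium. The reason is unknown, and Fur4 may differ, but we risk rejecting its real adaptors.

Conclude only that they are dispensable on proline. Then pilot wild-type, art1Δ, bul1Δ bul2Δ and triple mutants on both proline and 10 mM ammonium sulfate. Omit uracil, just as you would omit Can1's substrates, and verify that ammonium alone leaves Fur4 at the surface. Give 50 µg/mL cycloheximide for three hours. A hidden requirement should appear as a mutant that retains Fur4 on ammonium while the wild type loses it.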